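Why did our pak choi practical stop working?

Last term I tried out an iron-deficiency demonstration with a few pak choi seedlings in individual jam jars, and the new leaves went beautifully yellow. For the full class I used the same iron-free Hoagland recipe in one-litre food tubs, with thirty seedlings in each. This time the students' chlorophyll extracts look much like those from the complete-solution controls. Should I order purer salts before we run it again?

A chlorophyll reading from an iron-starved plant can reflect other metals besides iron. In Arabidopsis, roots short of iron turn up transporters that let in manganese and zinc too, and their accumulation seems to account for some of the colour loss. When many plants share a small volume, each takes up less of the pair and remains greener.

That makes your move from jars to tubs the first suspect, and purer salts would not undo it. Work out what one seedling gets of each metal as concentration × solution volume ÷ number of seedlings. If your jars held 400 ml, a seedling in a tub had just one twelfth as much.

The evidence comes from a single Arabidopsis accession. Pak choi is a relative, but do a rehearsal to see whether it behaves alike.

First, set up several containers each at roughly 400, 100 and 33 ml per seedling, the last matching your tubs. Give each spacing its own controls with iron.

Second, remove nothing from the recipe except iron. Don't dilute the micronutrients to stretch them over more jars, because reducing manganese and zinc together eases yellowing. Keep the sulphate in, as a lack of sulphur may also mask symptoms.

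Third, pick one routine for replacing solution and apply it everywhere. The best frequency isn't known, but old solution may run low on the very metals you need.

Fourth, after about ten days, cut discs from leaves that appeared during treatment. Leave them in pure acetone in a dark cupboard until extracted, then measure absorbance at 661.6 and 644.8 nm. Micrograms of chlorophyll per cm² equal (7.05 × A661.6 + 18.09 × A644.8) × ml of extract ÷ cm² of discs.

Finally, give every student group the spacing that worked best. If even lone seedlings stay green, get leaf manganese, zinc and iron measured before spending money on new chemicals.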